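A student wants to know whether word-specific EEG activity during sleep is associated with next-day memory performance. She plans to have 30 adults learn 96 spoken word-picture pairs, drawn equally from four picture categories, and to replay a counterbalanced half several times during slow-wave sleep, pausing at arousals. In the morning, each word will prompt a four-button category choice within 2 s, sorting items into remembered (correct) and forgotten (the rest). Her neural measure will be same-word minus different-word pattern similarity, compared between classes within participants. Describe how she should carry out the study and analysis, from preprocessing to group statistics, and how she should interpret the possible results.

The subtraction removes responses common to all sounds, but each word's own acoustic response survives it. That cancels between memory classes only if their words are comparable. Longer or more distinctive words could affect both EEG similarity and success within 2 s, enough to matter for a small effect. Since different people will forget different words, she can separate this from memory by modelling word identity.

Same-word pairs also always share a category, and may differ from other pairs in temporal spacing. She should therefore match different-word pairs for category, memory class and lag.

Lucky guesses are less worrying. At 60% accuracy, roughly a fifth of correct answers would be guesses, which dilutes a difference without creating one. Category-only recall is still memory, provided she describes it as such.

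She should randomise word-picture assignments, test learning before sleep, and shuffle cue order in each replay round. She can then filter at about 0.5–40 Hz, interpolate bad channels, re-reference, epoch around cues, and reject artefacts, arousals and trials outside slow-wave sleep. In sliding windows, she should correlate channel-by-time patterns between single trials from different rounds, Fisher-transform the correlations, and compute same-word minus matched different-word similarity for each item. Averaging pairwise correlations avoids the bias that unequal trial counts give averaged waveforms. She should test participants' remembered-minus-forgotten differences with a cluster-based sign-flip permutation across time, and check a prespecified window using a mixed model with participant and word effects, adjusting for presleep performance.

Analysed this way, the design answers her question. Greater specificity for remembered items means that word-specific sleep activity is associated with next-day category recall, though it does not establish causation or picture reactivation. Similar specificity in both classes shows word processing without a detectable memory link, and no specificity is inconclusive. Cued versus uncued accuracy separately tests whether replay helped.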